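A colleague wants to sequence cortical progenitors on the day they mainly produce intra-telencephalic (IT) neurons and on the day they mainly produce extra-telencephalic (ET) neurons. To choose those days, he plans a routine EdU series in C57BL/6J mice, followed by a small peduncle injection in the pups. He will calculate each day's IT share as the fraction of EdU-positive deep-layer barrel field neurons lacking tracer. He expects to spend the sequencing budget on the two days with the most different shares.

Taking IT as whatever remains after subcortical tracing is customary, but it turns every missed neuron into an IT neuron. Small peduncle injections miss essentially all cells born on E12.5, so that day would score as nearly pure IT. He could then interpret its progenitor genes as an IT program when the neurons being made may be non-IT layer 6 cells. Relabeling the day as ET is also unsupported. Callosal tracing misses the same cohort, but IT or local neurons need not cross the callosum.

The collection days should come from positively traced neurons, obtained in this way.

1. Cover E12.5 to at least E14.5 across litters, with one EdU dose per mother (50 mg/kg, intraperitoneal) and the plug morning defined as E0.5.
2. Label IT neurons through a callosal fill at postnatal day 5. This is a usable method, though it is not established as more accurate than exclusion. Inject 0.5% fluorescent cholera toxin B subunit 0.5 mm lateral and 1.0 and 1.4 mm caudal to bregma. Deliver 460 nl at each position across depths of 1.05–1.35 mm, at a maximum of 9.2 nl per second. Verify confinement to the tract in two-hour pilots.
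3. In the hemisphere to be counted, opposite the fill, place 27.6 nl of a contrasting tracer in the peduncle.
4. At day 10, exclude badly filled brains. Most upper-layer and layer 5A neurons should carry callosal tracer, along with about 30% of layers 5B and 6. Almost none should carry both tracers.
5. For every tracer and layer, express the traced EdU-positive count per section on each date as a fraction of its sum across dates.

He should expect traced ET births to be highest at E13.5, with deep callosal births shifted later. Because the two overlap, the samples will at best be enriched for one kind of output.

I recommend choosing the sequencing days from these curves and recording the untraced E12.5 output as unclassified. He should not buy libraries from that day as his IT sample.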